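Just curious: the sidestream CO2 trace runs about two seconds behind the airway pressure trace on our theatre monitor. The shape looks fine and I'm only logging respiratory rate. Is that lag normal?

Yes, that is normal. A sidestream monitor has to draw gas along a couple of metres of narrow tubing and through a water trap before measuring it, whereas pressure changes reach their sensor almost instantly. A delay of roughly one to four seconds is typical, depending on the line and sampling flow.

It makes no difference to respiratory rate, because every breath is delayed by the same amount, so you can carry on logging as you are. The displayed rate is usually averaged over several breaths and will take a little while to catch up after a ventilator change.

If the lag ever grows noticeably or the trace becomes rounded, check the sampling line for water or kinks and empty or replace the trap.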